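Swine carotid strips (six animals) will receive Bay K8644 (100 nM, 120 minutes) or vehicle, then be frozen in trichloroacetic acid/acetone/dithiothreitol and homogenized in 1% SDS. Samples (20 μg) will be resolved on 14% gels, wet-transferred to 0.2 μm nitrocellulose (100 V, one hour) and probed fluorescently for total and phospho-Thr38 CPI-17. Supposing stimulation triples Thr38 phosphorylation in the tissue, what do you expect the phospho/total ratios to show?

Standard Western blotting works best for reasonably abundant, SDS-soluble proteins of middling size. It assumes that the protein resolves from the dye front, stays on the membrane and keeps its epitope. CPI-17 is small, at about 17 kDa, and the epitope of interest is a rapidly turned-over phosphate, so those assumptions deserve checking.

The phosphate could be lost before electrophoresis, since phosphatases remain active in ordinary lysates. Here, freezing in trichloroacetic acid and acetone stops both kinases and phosphatases, and SDS keeps them denatured. Phosphothreonine tolerates acid and routine electrophoresis, unlike labile modifications such as phosphohistidine. Little loss is therefore expected.

A small protein could also run off the gel or pass through the membrane. However, a 14% gel resolves this size well, and 0.2 μm nitrocellulose with a one-hour wet transfer is appropriate for retaining it. Any loss should affect both forms nearly equally, because one phosphate makes little difference to the transfer of an SDS-coated protein. To erase a threefold increase, recovery of the phosphorylated form relative to total would have to be about three times worse in stimulated samples, and nothing in the procedure suggests that.

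Finally, the method needs enough extractable antigen. Carotid is rich in collagen and elastin, but CPI-17 is a soluble protein that dissolves readily in SDS and is plentiful in tonic arterial muscle, so 20 μg should suffice. The sequence around Thr38 is well conserved among mammals, which favours antibody recognition. A faint resting band could make the exact fold change less precise, and uncorrected background would compress it somewhat, but neither is likely to hide it.

The phospho/total ratio should therefore be about three times higher in Bay K8644-treated strips than in vehicle strips, with total CPI-17 essentially unchanged. Because the two antibodies have different responses, this gives the relative increase in phosphorylation, not the absolute fraction phosphorylated.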